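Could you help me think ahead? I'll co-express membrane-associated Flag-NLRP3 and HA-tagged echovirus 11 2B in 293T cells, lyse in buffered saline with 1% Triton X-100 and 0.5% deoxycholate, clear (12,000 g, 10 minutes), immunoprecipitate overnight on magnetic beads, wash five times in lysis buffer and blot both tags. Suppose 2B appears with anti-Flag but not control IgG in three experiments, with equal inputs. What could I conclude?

Co-immunoprecipitation is simplest with soluble proteins, because it assumes that anything travelling with the bait is attached through protein contacts. Since 2B inserts into membranes and NLRP3 associates with them, the two could instead share a surviving membrane fragment. Your 12,000 g spin would not remove small vesicles, and control IgG would not reveal this.

For that to explain the band, though, fragments would have to survive lysis, overnight incubation and five washes in 1% Triton plus 0.5% deoxycholate. With ordinary lysate concentrations, that is a large excess of detergent over lipid. The mixture dissolves ER and Golgi membranes well, and deoxycholate disrupts many domains that resist Triton alone. I would consider shared fragments unlikely. A 100,000 g spin or a blot for an unrelated membrane protein would check this if needed.

Hydrophobic, overexpressed 2B might also stick to beads or antibody. The clean IgG control argues against general stickiness, and magnetic collection avoids pelleting aggregates. Anti-Flag precipitation from cells expressing HA-2B without Flag-NLRP3 would cover the smaller possibility of binding to that particular antibody.

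You could reasonably conclude that 2B associates with NLRP3 in a detergent-stable complex when both are expressed in 293T cells. That would not establish direct binding, since another protein could bridge them, nor show that the association occurs during infection or activates the inflammasome. A reciprocal pull-down, followed by testing endogenous NLRP3 in infected cells, would be the natural next step.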